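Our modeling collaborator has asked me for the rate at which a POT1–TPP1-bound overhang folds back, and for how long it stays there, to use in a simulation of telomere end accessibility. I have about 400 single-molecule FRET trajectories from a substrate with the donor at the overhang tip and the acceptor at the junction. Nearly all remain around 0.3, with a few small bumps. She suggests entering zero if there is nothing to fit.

Entering zero would build a permanently extended overhang into every prediction, when all I know is that the tip seldom gets near the junction dye. Fitting the bumps could be just as misleading. If the tip docks farther along the duplex, real loops may barely clear the noise, and I would miss many and underestimate their frequency.

The rates have to come from an acceptor that sees the motion well. I will leave the donor in place and test the junction against sites some four and eight base pairs inward, using identical conditions, separate bare and bound baselines, and frames of at most 100 ms. After screening hundreds of trajectories per site, I will choose the one whose dynamic molecules span the largest repeatable FRET range, whether or not it is the deepest.

Once washout, a concentration series and competitor DNA show that the events occur within the bound complex, I can estimate the looping rate as the number of upward transitions divided by total low-state time in dynamic traces, and the return rate as one over the mean high-state dwell. She also needs the dynamic fraction. For now, I will tell her that the rate is undetermined.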